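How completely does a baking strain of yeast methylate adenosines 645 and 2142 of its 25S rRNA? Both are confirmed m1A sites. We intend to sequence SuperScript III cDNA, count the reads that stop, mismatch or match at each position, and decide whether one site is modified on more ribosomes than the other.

Let f be the methylated fraction and d the chance that a methylated molecule registers as a stop or mismatch. Neglecting background and recovery differences,

S = (stops + mismatches)/(stops + mismatches + matches) ≈ fd.

Since d cannot exceed one, S is a plausible lower limit on f. Dividing one site's S by the other's gives their methylation ratio only if d cancels. Here it does not: despite equal methylation and apparently similar neighbours, 2142 signals far more weakly than 645. We therefore report both limits and require independent, site-specific measurements before ranking the sites.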